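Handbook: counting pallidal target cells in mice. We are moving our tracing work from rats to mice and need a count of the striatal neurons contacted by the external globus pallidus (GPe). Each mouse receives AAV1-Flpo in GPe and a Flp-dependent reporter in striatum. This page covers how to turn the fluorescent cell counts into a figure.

1. Establish transport direction first, because AAV1 also enters striatal axons projecting to GPe.
2. Map GPe terminals and, separately, neurons labeled by FluoroGold from GPe. The patterns must differ to be informative. In rats, terminals favor matrix over striosomes, while projecting neurons are evenly spread.
3. Compare matrix/(matrix + striosome) across labels, using equal areas. Reporter cells following the terminals support anterograde spread.

In rats, 7 × 10^12 vg/mL appears to label mainly recipients despite the massive return projection. Results vary between labs, so verify this in your mice.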